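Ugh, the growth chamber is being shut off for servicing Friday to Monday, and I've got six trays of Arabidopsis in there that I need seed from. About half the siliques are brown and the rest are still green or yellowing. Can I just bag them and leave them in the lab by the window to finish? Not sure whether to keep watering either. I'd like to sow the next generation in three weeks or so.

Yes, they'll finish fine by the window, and three weeks is realistic.

1. Before moving them, tap the ripe seed onto paper. That may already be enough for your sowing.
2. Bag each plant or line in paper, since plastic encourages mold. Avoid radiators and hot sun, and keep your usual containment if they're transgenic.
3. Water on Friday without leaving them standing in it, then lightly until the green siliques turn yellow. Stop after that.
4. Harvest in 10 to 14 days, sieve, and dry for a week over silica gel.
5. Stratify moist at 4 °C for three or four days.

Sow from the early collection if you can, as it will be less dormant. Test about 50 seeds a week beforehand, and stratify for longer if germination is patchy.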